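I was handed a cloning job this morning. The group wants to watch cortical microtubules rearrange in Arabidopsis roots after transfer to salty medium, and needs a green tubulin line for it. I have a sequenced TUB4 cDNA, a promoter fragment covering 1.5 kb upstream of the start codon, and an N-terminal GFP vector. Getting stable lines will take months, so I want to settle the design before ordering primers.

If I simply join these pieces, I should expect lovely filaments in shoots and cytosolic haze in roots. That is how the wild-type fusion behaves, so picking extra transformants is unlikely to rescue me. Switching to 35S would cost seedling growth and survival.

The tubulin itself has to change. My first primers will therefore convert Thr166 to alanine, counting from the methionine of TUB4 rather than that of GFP. Then I will assemble promoter, GFP and mutant cDNA in that order. T166A should give strong root labelling. It may work by escaping phosphorylation, since NEK6 modifies this residue in vitro, but that is unproven in plants.

I will look at roots from about ten lines, score filament crossings per micrometre of a line drawn across the cell, and confirm the filaments by antibody staining. Because normal growth has only been described qualitatively, I will also measure elongation, skewing and twisting beside untransformed plants.

If the salt project turns towards tubulin phosphorylation, I will need a second marker, having removed a candidate regulatory site.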